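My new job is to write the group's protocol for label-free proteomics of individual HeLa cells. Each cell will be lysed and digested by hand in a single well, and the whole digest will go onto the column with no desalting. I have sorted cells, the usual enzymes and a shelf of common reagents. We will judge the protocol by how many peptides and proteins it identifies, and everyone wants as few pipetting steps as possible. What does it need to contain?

My first instinct is to drop both reduction and alkylation, as most one-well protocols do. But those are two separate decisions. With no reducing agent, hand-prepared single HeLa digests leave cysteine peptides undetected, because an ordinary search misses peptides joined by disulfides. Dithiothreitol (DTT) is enough by itself to bring them into view. It gives around a fifth more precursors in total and a more modest increase in proteins, and since it goes in with the enzymes, it costs me no extra step.

So the mix will hold 250 µM DTT, which is a dose that works rather than a proven best. The rest will be 30 mM triethylammonium bicarbonate (pH 8.5), 0.05% dodecyl maltoside, trypsin at 10 ng/µL and Lys-C at 5 ng/µL. I'll leave out the alkylating agent and incubate as we normally would.

Nothing will cap the thiols, so I need to be specific about what follows digestion. Each digest of about 4 µL gets 1 µL of 1.5% formic acid, stays cold and is injected as it is. The low pH is likely what holds off reoxidation, though leftover DTT and the cold could also be responsible. I'll keep all three.

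The search template could undo all of this. If it still has fixed carbamidomethylation, it will expect a mass my cysteines don't have. I'll save a version with cysteine unmodified and name it in the protocol.

Because the outcome varies from lab to lab, my first plate will carry cells of similar size in mixes with and without DTT. I'll shuffle the injection order, disable matching between runs, and tally cysteine precursors, all precursors and proteins for each mix.

Anyone taking peptides back to neutral or basic pH should alkylate conventionally, and anyone needing native disulfides should omit DTT. For our direct injections, the protocol will say to reduce and skip only the alkylation.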